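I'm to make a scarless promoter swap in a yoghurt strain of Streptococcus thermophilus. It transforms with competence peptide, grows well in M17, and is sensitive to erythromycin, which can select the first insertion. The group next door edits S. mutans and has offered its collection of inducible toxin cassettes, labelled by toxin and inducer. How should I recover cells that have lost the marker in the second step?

Whatever I borrow will have been made to work in somebody else's organism. These cassettes need a narrow balance, quiet enough to carry and strong enough to stop growth on demand. Small mutations acquired during construction can provide that balance without providing it in other hosts, and they won't appear on a tube label.

If I simply took the neighbours' favourite, I might get a plate of unchanged cells and blame my promoter swap for being lethal. For S. thermophilus that is only a suspicion, but there is good reason to check. Xylose-inducible fst-sm works equally well in S. mutans with XylR(A7S) or XylR(A7T), whereas in S. gordonii only A7T selects, by about a thousandfold. Repressor stringency may be the explanation.

I'll ask for several variants, including those two, and sequence each repressor, promoter, ribosome binding site and toxin gene. After checking my strain's genome for matching antitoxins, I'll insert them in parallel at the promoter I mean to replace. For several clones of each, I'll divide CFU/mL without inducer by CFU/mL with it, and choose one that reaches 1,000 and grows normally uninduced. I'll leave time for all of them to fail, in which case I'll try a second locus and further variants before attempting any swap.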